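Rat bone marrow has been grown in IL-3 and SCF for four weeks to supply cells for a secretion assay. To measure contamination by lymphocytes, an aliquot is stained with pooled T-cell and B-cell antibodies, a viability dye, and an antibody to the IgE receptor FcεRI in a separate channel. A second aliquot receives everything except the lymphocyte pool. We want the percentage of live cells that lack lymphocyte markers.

A cell's signal is the sum of background (autofluorescence and spillover), nonspecific binding, and specific binding. The second aliquot, a fluorescence-minus-one (FMO) control, contains only background. Prolonged IL-3 culture favors mast cells, which bind antibodies nonspecifically even after Fc blocking, so they can cross an FMO boundary as a dim smear.

If a fraction m are mast cells and a share s of those cross, the negative fraction is underestimated by about m × s. When mast cells dominate and half cross, tens of percentage points are lost.

The control must therefore contain both unwanted terms. Keep the complete panel, but replace each pooled antibody with a control matched for isotype, fluorochrome, and concentration. Gate above this tube's dim population, perhaps at its 99.5th percentile. To shrink the binding term, pretreat all tubes with heparin and Fc block, using the lowest dose that brings isotype staining near the FMO while sparing true positives in fresh marrow.

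The evidence is qualitative and comes from mouse cultures. In rat cells, check that isotype events above the FMO boundary are mainly FcεRI-positive and decline with heparin.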